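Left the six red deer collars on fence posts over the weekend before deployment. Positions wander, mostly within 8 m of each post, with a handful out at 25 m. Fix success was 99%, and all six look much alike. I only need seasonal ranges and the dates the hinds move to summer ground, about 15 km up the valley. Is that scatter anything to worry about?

No, that's normal GPS scatter, and the collars are fine to deploy. Even 25 m is tiny against a seasonal range or a 15 km migration, and 99% success with six similar units gives no hint of a faulty one. Expect somewhat larger errors and more missed fixes under trees or in steep ground, but rarely enough to affect either of your questions.

To get what you need from the deployment:

1. Schedule a fix every two to four hours, day and night. That is ample for ranges and will date the move to within a day. Hourly fixes are worthwhile if you also want routes and the batteries will last the study.
2. Before fitting, confirm that the VHF beacons and any remote downloads work, and that any drop-offs have the right date.
3. When the data arrive, remove the fence post fixes, the first few days after capture and any impossible out-and-back jumps. The ordinary scatter needs no correction.
4. Plot each hind's distance from her winter range centre against date. The move should show as an obvious step. Use one rule for arrival, such as the first day of at least a week on summer ground, so exploratory visits don't count.
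5. Split the seasons using each hind's own dates, leave out the migration days and estimate 95% and 50% ranges. I'd use autocorrelated kernels in the R package ctmm, which allow for successive fixes being related.

Keep the weekend's files, as they give you a measured accuracy figure for your methods section.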